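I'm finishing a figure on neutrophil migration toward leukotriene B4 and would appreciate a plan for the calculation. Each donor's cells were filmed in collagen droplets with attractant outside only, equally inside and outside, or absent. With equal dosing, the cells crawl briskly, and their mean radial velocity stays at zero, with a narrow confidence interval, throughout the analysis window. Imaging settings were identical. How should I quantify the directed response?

Subtract the equally dosed control within each donor: chemotaxis = v(outside only) − v(equal), where v is the mean change in distance from the droplet center per minute. Plot the average difference with its confidence interval across donors.

This calculation can understate chemotaxis when control cells drift outward, possibly because collagen captures attractant and creates a slight gradient. Your control cells are motile and have a precisely measured radial velocity of zero, so there is no hidden directional response to remove. The standard subtraction is appropriate for your figure.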